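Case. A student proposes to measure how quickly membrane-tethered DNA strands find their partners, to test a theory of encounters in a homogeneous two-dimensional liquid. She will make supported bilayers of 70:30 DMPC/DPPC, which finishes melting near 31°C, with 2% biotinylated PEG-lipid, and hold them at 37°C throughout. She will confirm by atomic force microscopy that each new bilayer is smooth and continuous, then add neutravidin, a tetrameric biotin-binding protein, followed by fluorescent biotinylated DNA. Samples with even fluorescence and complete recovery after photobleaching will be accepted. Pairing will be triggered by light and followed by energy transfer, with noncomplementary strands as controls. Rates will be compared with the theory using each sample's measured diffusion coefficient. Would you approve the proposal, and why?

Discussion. The theory needs a homogeneous liquid at the moment the strands pair, so I would ask what could spoil that. Frozen lipid patches are one possibility, but 37°C is six degrees above the end of melting. A support usually shifts the transition by only a few degrees, and her microscopy should reveal surviving patches. Nonspecific sticking between strands is covered by the noncomplementary controls, and the light trigger removes mixing delays.

That leaves what happens after the microscopy. A fluid lipid occupies about 0.6 square nanometres, so 2% biotinylation provides one anchor per 30 square nanometres. Neutravidin is, from general knowledge, five to six nanometres across, giving almost the same footprint. Even with each protein taking two anchors, there are enough to cover nearly half the surface. Unless the protein is deliberately limited, she will build a crowded layer of crosslinked lipids. That could produce protein clusters and, this close to the melting transition, perhaps ordered lipid domains. The surface she certified as smooth would no longer be the one she measures.

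Would her acceptance tests notice? Clusters tens of nanometres wide would look even at an optical resolution of 250 nanometres. Bleaching would also recover completely if the clusters moved or exchanged members. Nor does the measured diffusion coefficient rescue the comparison, because it describes travel over micrometres. At an illustrative hundred strands per square micrometre, partners start about 100 nanometres apart, where clustering could speed encounters or obstruction could slow them. She could then blame the theory for a property of her sample.

I am confident that her checks could miss this, although clustering itself is only a substantial risk. I would therefore withhold approval until she revises the preparation. She should lower the biotinylated lipid to about 0.05%, which limits protein coverage to a percent or two while leaving hundreds of anchors per square micrometre. She should also move the atomic force microscopy to after neutravidin and DNA addition, still at 37°C, so that she inspects the surface on which pairing actually occurs.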